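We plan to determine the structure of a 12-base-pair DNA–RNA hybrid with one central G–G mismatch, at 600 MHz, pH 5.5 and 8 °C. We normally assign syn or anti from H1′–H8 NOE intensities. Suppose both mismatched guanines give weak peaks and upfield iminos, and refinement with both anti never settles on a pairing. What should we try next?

Your assignment reads distance from signal strength at a site where two like partners could trade places. When nuclei move between environments at a rate near their frequency difference, their lines broaden, and even a close contact can sink towards the noise.

A syn guanine, with H1′ and H8 only 2.5 Å apart, should give about ten times the anti NOE. If your guanines take turns being syn, that advantage may vanish, and you would be refining an anti–anti pair that isn't there. This happens in RNA and DNA duplexes. In a hybrid it is a suspicion that needs testing.

Drop the anti restraints and start from a Hoogsteen pair exchanging between syn–anti and anti–syn. That fits the weak NOEs and both upfield iminos, one bonded to a carbonyl and the other exposed but visible in cold acid. Remake the RNA strand with N1-methylguanosine at the mismatch, which should hold that residue syn. In an aromatic carbon–proton correlation spectrum, look for its C8 about 4 ppm downfield of helical anti values. Apply the result to your original hybrid only if the syn imino disappears while the others barely move.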